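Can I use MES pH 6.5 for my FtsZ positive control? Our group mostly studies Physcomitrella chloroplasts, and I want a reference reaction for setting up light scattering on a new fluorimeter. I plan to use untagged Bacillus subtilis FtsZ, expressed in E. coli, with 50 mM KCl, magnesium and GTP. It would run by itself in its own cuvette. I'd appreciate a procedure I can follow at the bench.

Yes, you can. Buffer choice becomes a problem with Physcomitrella FtsZ1-2 and FtsZ2-1 purified from E. coli. Those two aggregate at acidic or neutral pH and at higher salt, so they are assembled in glycine at pH 10 with 100 mM KCl. Your cuvette will contain only Bacillus subtilis FtsZ, which assembles well in conventional buffers, including when E. coli is the expression host.

Here is an ordinary procedure.

1. Make 50 mM MES, adjusted to pH 6.5 with KOH, containing 50 mM KCl and 10 mM MgCl₂. Filter it, because dust causes spikes in the trace.

2. Thaw the protein on ice. Keep a neutralized, concentrated GTP stock beside it, so that starting the reaction adds little volume.

3. Set both excitation and emission to 350 nm for right-angle scattering. Begin with narrow slits and modest detector gain, since scattered light can be bright enough to saturate the detector.

4. Bring the cuvette holder and buffer to 30 °C. Dilute the FtsZ to about 10–12 µM in a clean cuvette and give it a couple of minutes to warm up.

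5. Record a baseline for a minute or two.

6. Add GTP to 1–2 mM, mix gently without making bubbles, and continue recording. The signal should rise as polymers form and eventually decline as the GTP is consumed.

7. Subtract the baseline and note the initial slope and maximum height. Save the slit widths, gain, temperature and protein concentration with the trace, because scattering is in arbitrary units and later runs are comparable only at matching settings.

Make up the MES buffer you planned and use this reaction as your instrument reference.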